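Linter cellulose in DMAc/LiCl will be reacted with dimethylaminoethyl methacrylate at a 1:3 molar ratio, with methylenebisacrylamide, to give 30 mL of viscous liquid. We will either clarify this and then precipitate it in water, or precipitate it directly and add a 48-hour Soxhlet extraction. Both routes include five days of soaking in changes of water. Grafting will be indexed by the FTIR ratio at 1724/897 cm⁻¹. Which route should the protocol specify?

Residual DMAc, with its strong carbonyl band, is the customary worry, but the long soak deals with it on either route. The choice turns instead on the assumption that all the ester left in the solid is graft. An indiscriminate readout adds its other sources to the one being sought, and passing a routine safeguard doesn't show that they are gone. In sludge tests, for instance, a polymer can pass an early check for sticking, yet later lose dissolved carbon that microbes never consume, probably as fragments adhering to sludge or glass.

Soxhlet extraction offers similar false comfort. It removes soluble chains, but this recipe also makes crosslinked microgel, which stays in the regenerated cellulose however long you extract. The second route could overstate grafting by an order of magnitude while appearing thoroughly purified.

Specify the first route, since the particles are roughly 30 µm across and readily separated until water is added.

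1. Set aside an unseparated portion, and dilute the rest fivefold with DMAc/LiCl.
2. Spin for ten minutes at about 1,450 × g, keeping the pellet.
3. Pass the supernatant through a 10–16 µm sintered funnel, then precipitate it in excess water.
4. Soak and vacuum-dry all three materials, and check that the pellet has no cellulose band at 897 cm⁻¹.
5. Use the unseparated portion to gauge the bias, and report the soluble fraction's ratio as the relative grafting index.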